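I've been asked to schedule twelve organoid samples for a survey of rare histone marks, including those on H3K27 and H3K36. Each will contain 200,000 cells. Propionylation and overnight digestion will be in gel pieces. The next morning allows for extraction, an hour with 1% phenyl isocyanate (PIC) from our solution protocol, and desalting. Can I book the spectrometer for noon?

Cell number would be most people's first doubt, but I have twice the roughly 100,000 needed for that peptide. The weaker assumption is the hour, which I've inherited from a cleaner preparation. When a sample is pulled out of a matrix, other things come too, and they may drain the reagent.

Whatever the true cause, gel-extracted peptides label only partly under that protocol. I'd meet my booking with divided signals and perhaps miss the rare marks altogether.

So the timetable needs 90 minutes at 37 °C, plus hood time to make fresh 5% (v/v) PIC in acetonitrile, at 3 µl per 10 µl of buffered peptides. I can't assume that stretching the slot would rescue the 1% stock. I'll put an expendable gel sample through earlier in the week, search it with PIC as variable to see what's left unlabeled, and book the real set for the afternoon.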